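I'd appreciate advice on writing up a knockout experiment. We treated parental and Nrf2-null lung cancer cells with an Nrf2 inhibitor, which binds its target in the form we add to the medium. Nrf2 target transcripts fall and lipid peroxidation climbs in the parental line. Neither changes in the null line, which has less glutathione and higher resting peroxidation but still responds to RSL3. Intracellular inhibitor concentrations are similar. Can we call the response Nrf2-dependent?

Yes, your data support that reading. A silent knockout can mislead when the drug must be activated and the missing gene helps activate it. With a Pt(IV) prodrug, for instance, Nrf2 loss might slow the reduction that frees the payloads. You would then add free cisplatin and measure uptake and release in each genotype, since glutathione levels cannot tell you whether reduction occurred. Evidence on that effect varies between labs, so it needs checking for each prodrug.

Your inhibitor is active as supplied, however, so there is no activation step to lose. It also reaches both lines equally, and RSL3 shows that the signal has room to rise.

Go ahead with the ordinary analysis. Fit peroxidation against genotype, treatment and their interaction, using independent experiments as replicates. Report the interaction with its confidence interval, and show resting values beside fold changes. Present the transcripts, drug concentrations and RSL3 response as supporting controls. Then write that the results support an Nrf2-dependent increase in lipid peroxidation in these cells.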